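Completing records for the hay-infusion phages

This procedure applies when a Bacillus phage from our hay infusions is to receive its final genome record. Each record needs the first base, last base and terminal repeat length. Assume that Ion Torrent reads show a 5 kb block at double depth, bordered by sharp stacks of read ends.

1. Sanger-sequence off both ends of virion DNA, using outward-facing primers in the repeat, 150–250 bp from each stack. In these libraries, even a dominant, recurring stack matching the coverage step can be about 75 bp inside the end, understating the repeat.
2. Find where the signal roughly halves and an extra A appears. Call the preceding base, because Taq adds that A without a template.
3. If neither sign appears, prime further outward, since the end remains unplaced.
4. Record the repeat length between the two confirmed ends, counting both.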